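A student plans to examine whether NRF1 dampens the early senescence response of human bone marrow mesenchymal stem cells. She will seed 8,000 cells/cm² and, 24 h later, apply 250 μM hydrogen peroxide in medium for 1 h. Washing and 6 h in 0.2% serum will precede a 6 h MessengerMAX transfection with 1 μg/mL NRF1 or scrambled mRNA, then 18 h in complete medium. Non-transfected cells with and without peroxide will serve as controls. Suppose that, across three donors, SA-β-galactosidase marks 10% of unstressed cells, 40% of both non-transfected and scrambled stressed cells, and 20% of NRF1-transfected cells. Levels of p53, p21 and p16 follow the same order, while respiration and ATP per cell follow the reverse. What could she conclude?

My first question is whether these readouts could reflect peroxide killing the cells. At this fairly low density, 250 μM could cause some loss, but a one-hour pulse in medium is within the usual sublethal range for marrow stem cells. All stressed groups also receive it before transfection, so the initial injury is shared, and detached cells are washed away. Increased SA-β-galactosidase together with p21 and p16 in the attached cells fits a senescence response better than death alone.

Could NRF1 then selectively remove the positive cells? Starting with 40 positive and 60 negative cells, I would have to lose 25 of the positives and none of the negatives to reach 20%. That is a quarter of the culture within a day, and nothing here points to such killing. Attached cell counts and a viability stain would readily show it. Scrambled and non-transfected cells both sit at 40%, which also argues against the lipid or RNA delivery distorting the population. Better respiration and ATP fit NRF1's role in mitochondrial gene expression without requiring selective death.

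I also wonder about timing. The measurements come about 30 hours after peroxide, while stable senescence takes days to establish, so some of this response may be reversible. That would matter for a claim about permanent arrest, but she is asking about the early response, and her groups are compared at the same time.

I think she could conclude that NRF1 mRNA given after oxidative stress dampens the early senescence response in cells from these three donors. It halves the SA-β-galactosidase-positive fraction, removing about two-thirds of the rise above baseline, lowers p53, p21 and p16, and partly preserves respiration and ATP. Whether the protection lasts, and whether the mitochondrial improvement causes it, would take further experiments.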